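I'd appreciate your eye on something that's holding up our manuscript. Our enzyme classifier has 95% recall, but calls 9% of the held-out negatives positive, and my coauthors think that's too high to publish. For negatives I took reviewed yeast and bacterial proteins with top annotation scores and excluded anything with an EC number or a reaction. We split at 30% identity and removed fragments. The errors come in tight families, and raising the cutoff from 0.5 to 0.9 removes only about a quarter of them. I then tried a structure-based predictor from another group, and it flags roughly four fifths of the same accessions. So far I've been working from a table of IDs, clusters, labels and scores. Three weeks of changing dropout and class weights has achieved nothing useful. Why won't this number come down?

It probably won't come down because many of those flagged negatives are enzymes. Confident errors in tight families, largely shared by an independent predictor, point to the labels, though they don't prove it. Annotation scores measure how much is recorded, so even top-scoring enzymes can lack both an EC number and a reaction.

Add current protein names, function comments, cautions, GO terms and InterPro domains to your table, then read a few entries from each of the 20 largest error families. An afternoon should separate three possibilities, likeliest first:

1. They are enzymes your filter missed, such as helicases, GTPases or transferases with unknown substrates. Relabel those with good evidence, using catalytic GO terms and enzyme keywords to find them. Check evidence codes, since annotations inferred from homology can share your model's mistakes.

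2. They are inactive relatives of enzymes, which can fool both predictors. Check the catalytic residues and literature. These are real errors, so keep them in the test set and add unrelated examples to training.

3. They are noncatalytic subunits whose relatives inherited a complex's EC number. Choose one definition and apply it to both classes.

Apply any new rule to the whole dataset before retraining, since correcting only flagged proteins biases the result. Grade every negative as enzyme (explicit catalytic annotation), likely enzyme (name or family only), nonenzyme (known noncatalytic role, no catalytic evidence) or uncertain, and compare the fraction flagged in each held-out grade. Have a coauthor assess about 100 flagged and 100 unflagged negatives, sampled randomly and blind to score. Report the original 9% beside the rate on supported nonenzymes, with and without the uncertain group, since supported cases may be easier. If the labels hold up, 9% with an explanation of the responsible families is a defensible result.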